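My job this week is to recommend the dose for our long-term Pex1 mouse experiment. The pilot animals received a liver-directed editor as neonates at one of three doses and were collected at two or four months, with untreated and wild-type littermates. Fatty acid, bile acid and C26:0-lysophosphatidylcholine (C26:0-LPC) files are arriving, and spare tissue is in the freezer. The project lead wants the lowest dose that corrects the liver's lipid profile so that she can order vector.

I need to define "corrects" before opening the files. If I require every lipid to normalize, I could reject all three doses or order far too much vector. C26:0-LPC can sit at untreated levels for months, even in a liver whose total C26:0, histology and gene expression have recovered, and extra vector need not shift it.

First I'll assign each assay to its pool and source. Total C26:0 counts free and esterified chains, mostly made endogenously. LPC is a small part of that total, shaped by phospholipid synthesis, remodeling, breakdown, biliary clearance and perhaps supply from uncorrected tissues. Nobody knows which keeps it high. I'll predict no reduction in liver or plasma and leave it out of the dose criterion.

Next come my other four-month predictions. Phytanic and pristanic acids come from food and should normalize in liver and plasma, possibly falling in brain too. The liver's C27 bile acid intermediates should normalize, although mature bile acids may be uninformative. Total very-long-chain fatty acids should approach normal in liver without changing in brain. Plasma total C26:1 should drop considerably, and total C26:0 only slightly.

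I'll rank doses on the responsive markers, using the spare tissue to ensure that every mouse with an LPC value also has fatty acid and bile acid intermediate values. Wherever age-matched controls separate, I'll compute (untreated − treated) / (untreated − wild type) for each dose and age, bootstrapping animals for confidence intervals. Age matters because a low dose can catch up as the edited fraction rises.

Finally, I'll check editing, peroxisomal ABCD3 and histology, and recommend the lowest dose at which these support nearly complete rescue of the responsive liver lipids. If they all remain abnormal, I'll suspect inadequate correction.

My expectations rest on one model and extend only to about four months. I'll keep measuring LPC in the long experiment, since I cannot assume it is either permanent or benign.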